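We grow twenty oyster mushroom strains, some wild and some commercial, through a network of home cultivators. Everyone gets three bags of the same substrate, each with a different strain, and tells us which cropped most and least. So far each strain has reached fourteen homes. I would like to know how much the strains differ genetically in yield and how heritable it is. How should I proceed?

You may need many more homes. The standard analysis weights strains by precision, but a strain that hardly ever loses, or hardly ever wins, cannot be located precisely. The very strains that establish the spread thus lose their influence, and genetic SD comes out small.

Begin with a Thurstonian fit, setting residual variance to one and one strain's mean to zero. Turn its covariance matrix into quasi-variances q, one uncertainty per strain. Estimate genetic variance from the means by REML, with strain random and weights 1/q. For heritability, divide the mean prediction error variance of strain differences by twice the genetic variance and subtract the result from one.

Before trusting either number, see whether q balloons among the heaviest and lightest croppers. If so, send out more kits or give only the order, because discarding those strains also narrows the spread.

Aim for about 30 homes per strain if genetic SD is below twice residual SD, and possibly more than 100 otherwise. These targets come from crop simulations, so analyze artificial rankings for your own network. Include spreads larger than the fitted one, since an underestimate can make your replication seem sufficient.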